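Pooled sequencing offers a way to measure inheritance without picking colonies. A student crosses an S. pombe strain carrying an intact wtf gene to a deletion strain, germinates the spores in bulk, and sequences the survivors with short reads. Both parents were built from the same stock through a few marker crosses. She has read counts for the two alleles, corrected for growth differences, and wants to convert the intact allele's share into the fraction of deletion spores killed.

The marker crosses matter here, because each meiosis gave a paralog the chance to copy driver sequence by gene conversion and become an antidote. Short reads could hide that change by mapping to the driver.

Start with equal numbers of spores with and without the driver, and set each to 1. All carriers survive. Among the others, a fraction p inherits a fully effective suppressor, and a fraction k of the remainder dies, leaving 1 − k(1 − p). The driver's share is therefore

T = 1/[2 − k(1 − p)].

For recombination fraction r between the loci, p is r if only the driver parent has the suppressor, 1 − r if only the deletion parent does, and 1 if both do. Complete killing thus gives two-thirds transmission with one unlinked suppressor, and one-half when both parents carry it.

Since T alone cannot separate k from p, first Sanger-sequence the driver and its closest paralogs, especially antidote-only ones, in both actual parents, using unique flanking primers. Look for driver-derived tracts and changed repeat counts. Similarity only nominates suppressors, so compare crosses with and without any suspect. Use k = 2 − 1/T only for a suppressor-free cross.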